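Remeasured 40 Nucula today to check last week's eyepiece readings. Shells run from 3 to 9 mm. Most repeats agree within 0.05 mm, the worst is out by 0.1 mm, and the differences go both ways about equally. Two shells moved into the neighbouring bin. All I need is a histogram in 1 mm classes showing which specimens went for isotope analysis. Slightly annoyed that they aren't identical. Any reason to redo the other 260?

No, there's no reason to redo them. Agreement within 0.05 mm is about what you should expect from an eyepiece graticule on shells of that size, and even your worst difference is only a tenth of a class width. Because the differences go both ways about equally, there's also no sign that your calibration or technique shifted between sessions. Forty out of 300 is plenty to establish that.

Repeat readings are almost never identical. The shell sits at a slightly different angle each time, and you have to judge where a curved margin falls between two divisions. The two that changed bins must have been within 0.1 mm of a boundary, and a few shells always will be. Remeasuring the other 260 would probably move another dozen or so, some up and some down, leaving you with much the same histogram.

Use last week's readings for all 300, including those two, so that every specimen is treated alike, and keep the repeats in a separate column. Choose one rule for shells that land exactly on a boundary, such as putting 4.00 mm in the class from 4 to just under 5 mm. Check that your software follows it, since some programs put boundary values in the lower class by default.

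For the figure, I'd use stacked bars, with the isotope specimens in a dark shade at the bottom and the remainder in a pale one above. That puts the analysed shells on a common baseline and makes it easy to see how well they cover the size range. Give the number in each group in the caption.

Today's work also gives you a useful sentence for the methods: "Shells were measured with an eyepiece graticule, and repeat measurements of 40 specimens differed by no more than 0.1 mm." You can go ahead and plot it.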